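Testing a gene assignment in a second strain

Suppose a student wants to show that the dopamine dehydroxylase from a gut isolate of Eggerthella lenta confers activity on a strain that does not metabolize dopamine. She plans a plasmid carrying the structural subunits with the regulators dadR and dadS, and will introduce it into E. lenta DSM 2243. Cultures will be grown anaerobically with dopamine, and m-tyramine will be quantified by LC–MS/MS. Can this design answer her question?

An m-tyramine signal arises when cells express the dehydroxylase, assemble it into a working form and supply it with electrons. The measurement therefore reflects both what the plasmid encodes and what the recipient provides.

Sometimes the recipient provides too little. In Gordonibacter urolithinfaciens, the E. lenta dopamine and catechin dehydroxylases are inactive when only their subunits and regulators are transferred. A construct for that host should also carry the enzyme's own complete accessory set, including genes whose annotations suggest no role.

Here, however, the recipient is E. lenta DSM 2243, in which subunits and regulators are sufficient for dopamine dehydroxylation. Extending the insert would make the cloning harder without helping to answer the question.

The student should build the plasmid as designed and verify its sequence. She should then incubate the transformant with dopamine in parallel with the donor isolate and DSM 2243 carrying empty vector, and identify m-tyramine against an authentic standard. If the transformant forms product above the empty-vector background, she can conclude that the transferred genes confer the activity.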